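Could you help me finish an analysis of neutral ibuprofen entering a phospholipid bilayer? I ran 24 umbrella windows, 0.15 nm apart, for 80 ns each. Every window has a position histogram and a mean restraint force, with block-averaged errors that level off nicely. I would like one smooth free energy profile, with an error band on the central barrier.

Fit both data types with a Gaussian process, and learn two noise levels alongside its kernel: σf for histogram free energies and σd for mean forces. Your block errors omit kernel mismatch. If you impose them, the length scale can collapse to chase residuals, distorting the barrier.

1. Build the joint value and derivative covariance K from w² exp[−(x−x′)²/(2ℓ²)]. Set C = K + blockdiag(σf²I, σd²I), plus tiny jitter.
2. Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.
3. For observations y, add ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] to the log densities of broad normal priors on ln ℓ, ln w, ln σf and ln σd.
4. Sample all four with the No-U-Turn sampler. Average the profiles, adding their covariance across draws to the mean conditional covariance.

Expect noise above your block errors. Support for this approach is still narrow, so check for multiple modes or ℓ far below 0.15 nm, and compare with weighted histogram analysis where sampling is good.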